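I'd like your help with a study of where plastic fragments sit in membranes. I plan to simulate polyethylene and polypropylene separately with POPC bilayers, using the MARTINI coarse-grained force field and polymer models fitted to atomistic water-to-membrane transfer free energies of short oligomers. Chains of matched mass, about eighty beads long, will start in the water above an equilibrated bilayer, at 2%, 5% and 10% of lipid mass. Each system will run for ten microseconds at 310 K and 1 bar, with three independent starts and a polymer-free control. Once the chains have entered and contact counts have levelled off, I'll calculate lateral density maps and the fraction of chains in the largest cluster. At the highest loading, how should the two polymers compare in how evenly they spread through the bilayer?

Polypropylene should spread much more evenly. At 10% loading, expect its chains to remain largely dispersed among the lipid tails, giving a fairly flat time-averaged density map and small, transient clusters. Polyethylene should gather into one or a few lens-shaped aggregates between the leaflets, with local thickening and a much larger fraction of chains in the largest cluster.

Both polymers strongly prefer the membrane core to water, but that doesn't mean both mix well with it. Long chains gain little entropy by dispersing, so a small preference for their own kind can make them separate. Linear polyethylene packs well against itself, whereas polypropylene's methyl branches make it less cohesive.

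Could merging atoms into beads create that contrast? It would have to misrank the polymers' preferences for themselves over lipid tails. Your transfer free energies constrain the polymer–lipid interactions, although they don't fix chain packing. However, the main packing feature that beads blur is crystalline order, and polyethylene of this length is well below its melting point at 310 K. Restoring that detail should favour its segregation further. Coarse-graining therefore limits what you can say about an aggregate's internal structure or the exact loading at which it appears, but is unlikely to reverse the ranking.

Across your three starts, the polyethylene patches should form in different places while the contrast with polypropylene persists.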